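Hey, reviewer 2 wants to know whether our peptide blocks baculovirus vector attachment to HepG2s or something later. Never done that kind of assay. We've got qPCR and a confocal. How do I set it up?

Do a binding assay by qPCR, cold and warm, paired with a time-of-addition experiment. At 4°C the virus attaches but barely enters, though cold binding may miss firmer attachment at 37°C.

- Seed about 150,000 HepG2 cells per well in collagen-coated 24-well plates the day before, since they lift easily during washes.
- Preincubate with peptide as you normally do, using a fully inhibitory dose. Chill the cells, then add cold virus at your usual MOI for an hour at 4°C. On a second plate, add virus directly at 37°C for 20 minutes.
- Wash three or four times with cold PBS, extract DNA without trypsinizing, and measure gp64 or your transgene against a single-copy host gene.
- Include vehicle, scrambled peptide, virus in cell-free wells, and heparin (about 100 µg/mL, premixed with virus) as an inhibitor of initial binding. Run triplicates on three days.
- In parallel, read transduction at 24 to 48 hours, with peptide present only during cold binding, or added after washing at 0, 30, 60 or 120 minutes of warming.

Fewer genomes in the cold means an attachment block. A drop only at 37°C suggests weaker stable attachment, though reduced uptake or degradation could also cause it, so check earlier time points. Unchanged binding at both temperatures, with inhibition when peptide is added afterwards, supports a later step. In that case, warm for an hour and trypsinize off surface virus before qPCR. Normal uptake then points to endosomal escape or beyond.

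Treat the stock with Benzonase first, because free viral DNA inflates the signal, and check that halving the input roughly halves binding. Confocal is optional, though anti-GP64 staining helps if you suspect the peptide aggregates virus.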